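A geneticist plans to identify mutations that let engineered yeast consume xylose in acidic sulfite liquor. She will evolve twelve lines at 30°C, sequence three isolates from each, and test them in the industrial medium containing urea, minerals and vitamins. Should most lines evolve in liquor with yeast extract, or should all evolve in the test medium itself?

Matching the test conditions means relying on a spare medium to bring out the trait. Yet cells can stay alive while too poorly supplied to display it. *Erwinia* bacteria in food repel fly larvae on nutrient agar but not on plain agar, probably because making the repellent requires fresh nutrients.

Here the hidden trait is xylose use, which begins after hexoses and acetate. Mineral-fed lines can stop earlier, so sequencing would probably reveal mutations for survival and short lag while missing those sought.

She should give roughly eight lines 10 g/L yeast extract, since some lines grown dense this way later use xylose on minerals too. Each passage should begin at OD600 0.1 or less and end with xylose consumption confirmed. Before sequencing, she should screen isolates in concentrated industrial medium, as growth on clean xylose does not establish consumption in liquor.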